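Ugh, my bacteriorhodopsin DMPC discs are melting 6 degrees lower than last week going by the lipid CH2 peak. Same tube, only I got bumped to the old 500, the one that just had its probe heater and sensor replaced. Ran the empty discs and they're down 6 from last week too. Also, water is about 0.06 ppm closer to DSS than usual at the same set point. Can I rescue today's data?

Yes, very likely. Your sample is almost certainly about 6 degrees warmer than the 500 reports. Water moves toward DSS by roughly 0.01 ppm per degree of warming, so your 0.06 ppm matches the apparent drop in both melts. The new sensor probably hasn't been calibrated.

1. Before anyone changes the settings, run a methanol-d4 thermometer at four or five set points spanning your melt. Use today's gas flow, allow about ten minutes per point, and use the calibration for deuterated methanol.
2. Fit actual against set temperature and relabel today's data. The error may vary across the range, so this is safer than adding 6 throughout.
3. Replot both melts. If they overlay last week's, you're done.

If you can't get back on the instrument, use the water to DSS separation in each spectrum as an internal thermometer, calibrated against last week's spectra of the same tube.

Any protein spectra remain valid at the corrected temperature, but repeat those that had to match last week's conditions, especially relaxation measurements or anything near the transition. You may also need a few colder points if you lost the gel-phase baseline.

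Tell the facility manager and leave the correction at the console, since the next person's sample may be less tolerant of heat than bacteriorhodopsin.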